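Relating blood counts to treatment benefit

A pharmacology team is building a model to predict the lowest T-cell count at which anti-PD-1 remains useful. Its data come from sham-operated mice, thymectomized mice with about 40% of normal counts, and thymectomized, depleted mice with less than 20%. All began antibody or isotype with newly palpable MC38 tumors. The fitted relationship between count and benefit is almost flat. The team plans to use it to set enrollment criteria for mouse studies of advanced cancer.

Such curves arise from the balance between available T cells and the task they face. A newly palpable immunogenic tumor demands so little that even severely depleted animals can respond. The flat fit therefore cannot supply a cutoff for advanced disease.

Collect new calibration data, first trying anti-PD-1 alone against isotype in each host at a range of sizes that covers 100–200 mm³. Normal mice respond at these sizes in some laboratories but not others. Where the hosts diverge, fit the relationship there.

Where established tumors resist even in shams, chemoradiotherapy can expose the dependence, probably by making expansion in draining nodes the bottleneck. Treat all mice bearing 100–150 mm³ thigh tumors with 12 Gy locally and cisplatin (4 mg/kg). Give antibody or isotype (10 mg/kg) two, five and eight days later, injecting both drugs intraperitoneally. Expect benefit to persist with mild lymphopenia and vanish with severe lymphopenia.

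The evidence for that pattern is slender. Check for clear sham benefit and test the host × treatment × time interaction on log volume before estimating a cutoff. Report every setting tried, and apply the cutoff only to the regimen that produced it.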